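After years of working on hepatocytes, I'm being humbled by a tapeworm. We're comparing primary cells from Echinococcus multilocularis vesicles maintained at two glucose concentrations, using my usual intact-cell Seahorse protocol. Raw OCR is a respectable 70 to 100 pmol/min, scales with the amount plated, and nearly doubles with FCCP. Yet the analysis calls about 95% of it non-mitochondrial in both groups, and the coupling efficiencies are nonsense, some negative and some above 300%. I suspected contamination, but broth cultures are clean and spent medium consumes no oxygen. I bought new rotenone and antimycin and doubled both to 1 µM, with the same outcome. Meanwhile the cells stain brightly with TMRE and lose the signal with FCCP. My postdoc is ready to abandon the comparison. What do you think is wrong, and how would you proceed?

Intact E. multilocularis germinal layer cells can be unresponsive to rotenone and antimycin, so what remains after that injection can't be assumed to be non-mitochondrial. The FCCP response and TMRE staining both argue for coupled, working mitochondria. Subtracting 95% leaves a basal rate near zero, and dividing by that produces your absurd coupling efficiencies. I wouldn't abandon the comparison.

The insensitivity isn't well established, so confirm it against vehicle, with hepatocytes to check stocks and delivery. If the trace is still falling after the last injection, you need more cycles. Keep aggregates small and omit serum and BSA, which bind both drugs. If it stays flat, drop both the injection and the subtraction.

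Then compare baseline OCR and the absolute FCCP increment, normalised to DNA or protein, across at least three independent preparations. Also calculate each well's relative increase, (OCR after − OCR before) / OCR before, from the readings either side of FCCP, checking that the denominator is well above cell-free background. None of these depends on the faulty subtraction, so your existing runs are useful. Label the baseline as total oxygen consumption and leave out coupling efficiency, since the mitochondrial share is undetermined. For new runs, titrate FCCP from 0.05 to 1.6 µM in both groups, expecting a peak near 0.4 to 0.5 µM.

The cause is unknown, with poor drug entry and alternative electron routes both possible. If you need a mitochondrial basal rate, spend one plate titrating each inhibitor separately from about 1 to 20 µM, without oligomycin or FCCP, and following OCR for an hour. Include vehicle and a complex IV inhibitor, such as 5 to 20 mM azide or 1 mM freshly prepared, buffered cyanide with the usual precautions. A clear drop to a plateau may give you a usable floor, although these also inhibit other enzymes. If everything fails, permeabilise the cells and supply succinate and ADP. Antimycin sensitivity that appears only then indicates an access problem, while persistent resistance points to the target or another oxidase. Even with a floor, titrate oligomycin before trusting coupling efficiency.

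Another departure from hepatocytes matters for your glucose question. Echinococcus also uses malate dismutation, in which complex I passes electrons through rhodoquinone to fumarate without consuming oxygen. Measure succinate, acetate and lactate in the medium as well, because the groups could differ substantially at identical OCR.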